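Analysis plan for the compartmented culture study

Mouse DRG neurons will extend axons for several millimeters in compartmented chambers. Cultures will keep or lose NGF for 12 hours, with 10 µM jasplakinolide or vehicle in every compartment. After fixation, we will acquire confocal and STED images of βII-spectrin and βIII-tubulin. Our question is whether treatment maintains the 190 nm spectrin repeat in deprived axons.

We will analyze two endpoints, because deprivation disorders spectrin without removing it, while this dose preserves most of the lattice but leaves bare patches. Axons will be selected by tubulin and sampled distally, since healthy proximal regions can appear poorly periodic. Coverage will equal spectrin-positive length divided by traced length. Order will equal autocorrelation near 190 nm minus that near 95 nm, calculated including and excluding empty segments. Evidence for the patches and the positional effect is limited, so NGF-fed drug and vehicle controls will verify each, respectively.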